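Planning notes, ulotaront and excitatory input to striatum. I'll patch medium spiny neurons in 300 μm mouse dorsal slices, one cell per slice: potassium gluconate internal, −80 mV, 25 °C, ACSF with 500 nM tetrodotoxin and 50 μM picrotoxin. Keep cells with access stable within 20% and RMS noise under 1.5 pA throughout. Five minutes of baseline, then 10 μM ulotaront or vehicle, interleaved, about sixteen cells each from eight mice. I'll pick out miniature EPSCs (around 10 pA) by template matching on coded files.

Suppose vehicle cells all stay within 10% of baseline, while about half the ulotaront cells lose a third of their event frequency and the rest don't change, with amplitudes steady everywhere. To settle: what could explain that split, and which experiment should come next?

With events this small, it's worth asking whether you're counting anything besides glutamate currents. A 10 pA event is over six times your maximum RMS noise, so template matching should admit few false ones. Picrotoxin at 50 μM may leave a little GABA-A conductance, but a typical low-chloride gluconate internal puts chloride reversal near your holding potential, making the residue tiny. Contaminants would have to supply a third of your events and then vanish only in ulotaront, which is implausible.

The potassium internal also leaves potassium channels working, so a drug-induced conductance could attenuate distal events below detection. Losing a third that way should generally shift the amplitude distribution, though, and yours is steady. Your existing holding current and input resistance records offer a further check. Dialysis, slice ageing, solvent and solution switching are shared with the stable vehicle cells, while one cell per slice prevents prior drug exposure. Tetrodotoxin removes spike-driven network effects, and 25 °C lowers event rates in both groups.

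I'd therefore read this as a real reduction in a subset of cells, well outside the vehicle range. Lower frequency with unchanged amplitude points to reduced presynaptic release. The likeliest explanation for the split is cell identity, since D1 and D2 medium spiny neurons are intermingled in roughly equal numbers and look alike. Differences in cortical versus thalamic input are possible, but fit a half-and-half split less naturally.

Next, repeat the same protocol in identified cells, using Drd1-tdTomato or Drd2-EGFP mice, with interleaved vehicle for both types, and test the treatment by cell type interaction. I'd expect responders to concentrate in one class, though these data can't say which. Evoked paired-pulse recordings and TAAR1 or 5-HT1A blockade can then address the mechanism.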